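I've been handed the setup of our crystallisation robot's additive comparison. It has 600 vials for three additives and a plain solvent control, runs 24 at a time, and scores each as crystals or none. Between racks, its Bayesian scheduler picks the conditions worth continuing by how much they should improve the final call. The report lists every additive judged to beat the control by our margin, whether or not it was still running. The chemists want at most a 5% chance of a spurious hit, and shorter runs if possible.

My first thought is that 600 vials and one final call should behave like any fixed experiment. But this is really a multi-arm trial with expected-loss dropping. After one rack I have six vials per condition. If the control happens to do badly and the scheduler abandons it, every additive looks better for good. A lucky additive could be shelved and still reported, too. I can't be sure of that mechanism without looking through simulated histories, but I should expect extra false hits.

I'll start by simulating equal allocation of all 600, to see that I have power and some error allowance left. Then I'll turn on the scheduler, make all four conditions identical and use every vial. I'll require one balanced rack, then two, then three, until at most 5% of runs report any hit. After that I'll check power with a useful additive.

Shorter runs have to wait until then. I'll replay the saved gains and decisions, halting once the expected gain is at most a cutoff, and take the largest cutoff satisfying both targets. New seeds will provide the final check.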